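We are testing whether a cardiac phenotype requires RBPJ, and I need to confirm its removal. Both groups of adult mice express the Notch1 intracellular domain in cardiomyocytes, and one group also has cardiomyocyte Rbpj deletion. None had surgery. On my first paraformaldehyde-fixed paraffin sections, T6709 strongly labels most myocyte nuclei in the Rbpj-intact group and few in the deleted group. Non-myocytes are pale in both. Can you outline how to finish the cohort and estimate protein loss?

A quick tally of negative nuclei in the deleted group would somewhat overstate loss, because some nuclei go unstained even with Rbpj intact. The usual normalization to controls handles that, and you can keep your antibody.

T6709 causes real trouble in ordinary resting heart. Its staining depends on Notch activation, so controls are almost empty despite containing RBPJ, and a total-RBPJ antibody such as D10A4 is needed. Both of your groups express the Notch intracellular domain in the cells being scored, and your intact hearts stain strongly. You have the contrast you need.

1. Process the remaining hearts with both genotypes in every batch. Your Rbpj-intact animals serve as the Notch-activated positive control.
2. Carry out pH 9 heat retrieval, followed by a 5% BSA block.
3. Apply T6709 overnight at 4°C at the dilution that already separates your groups. Include mouse anti-α-actinin to identify myocytes.
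4. Incubate for one hour at room temperature with secondaries cross-adsorbed to distinguish rat from mouse. For fluorescence, include wheat germ agglutinin and DAPI to place each nucleus.
5. Hold the imaging settings and threshold constant, and score coded slides for the proportion of myocyte nuclei that are labeled.
6. Compute loss as 1 − (labeled proportion in deleted hearts ÷ labeled proportion in intact hearts), treating each mouse as a replicate.

The pale non-myocytes are expected, since they do not express the transgene and should have little Notch activity. Judge each run by the myocytes in your intact hearts.

This clone has not behaved uniformly across laboratories, and the basis of its link to Notch is unproven. Check that strong control staining holds in every batch. Provided it does, report the estimate, stating the clone and the Notch-activated background.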